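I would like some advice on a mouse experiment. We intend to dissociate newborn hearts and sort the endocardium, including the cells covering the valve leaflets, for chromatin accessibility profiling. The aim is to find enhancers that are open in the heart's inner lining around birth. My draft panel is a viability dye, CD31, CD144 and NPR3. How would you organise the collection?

Take NPR3 out of the positive gate. In perinatal mouse heart, its RNA is present in chamber endocardium but undetected in valve endothelium, so you risk discarding the leaflet cells. CD31 and CD144 alone would bring in coronary vessels.

I would start with LEPR+ CLDN5− cells. In human fetal heart, LEPR RNA is enriched in endocardium, valves included, while CLDN5 RNA marks vessels. The pair also splits live endothelium from a human iPSC valve differentiation. Whether it enriches mouse endocardium is unproven, so begin with a pilot.

1. Obtain mouse-reactive antibodies, and verify CLDN5 staining on unfixed mouse vascular cells known to express it.
2. Gate live CD31+ CD144+ cells, setting LEPR and CLDN5 thresholds with fluorescence-minus-one controls.
3. Collect LEPR+ CLDN5− cells, CLDN5+ cells and some total endothelium.
4. Run qPCR for the endocardial candidates Adgrg6, Art4 and Tmem108, the vascular candidates Pdgfb, A2m and Prex2, and valve genes.

Proceed to chromatin profiling if the LEPR+ CLDN5− sample looks more endocardial and less vascular than both others, and expresses the valve genes.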